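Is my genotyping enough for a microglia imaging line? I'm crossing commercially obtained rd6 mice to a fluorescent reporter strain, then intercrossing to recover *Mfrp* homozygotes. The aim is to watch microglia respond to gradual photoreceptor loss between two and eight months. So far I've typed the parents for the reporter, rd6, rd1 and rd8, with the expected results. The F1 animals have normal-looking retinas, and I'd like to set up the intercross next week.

Add *Pde6b* rd10 first. It has been found in commercially obtained rd6 mice, although only one colony supports that warning and where the allele entered is unknown. Your rd1 assay looks at exon 7 and would call an rd10 animal wild-type.

Normal F1 eyes are no reassurance, since the allele is recessive. An intercross is exactly where carriers meet, and such a pair gives a quarter homozygotes on average. In rd6 pups with two copies, the outer nuclear layer is gone by six weeks. You would be filming the aftermath of rapid degeneration.

Run a separate exon 13 PCR on the parents from both strains and on your intended F1 breeders, then Sanger sequence c.1678C>T. Keep animals with only C on the coding strand. A mixed C/T peak means one copy, and T alone means two. Store the DNA.

Then do OCT on the first F2 litters at four and six weeks. If some have detached or drastically thinned retinas, suspect another mutation even with a clean panel. Keep watching later generations too.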